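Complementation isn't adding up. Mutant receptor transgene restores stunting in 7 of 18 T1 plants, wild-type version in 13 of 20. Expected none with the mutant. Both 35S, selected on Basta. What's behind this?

My best bet is that the mutant keeps some activity and 35S pushes it over the threshold in the higher-expressing plants. With these numbers, 39% versus 65% isn't a significant difference, so you can't yet say it is weaker than wild type either.

1. Overexpression may be masking the defect. Measure receptor protein, or transcript if untagged, in stunted and normal plants from both sets. If the mutant needs more protein to cause the same stunting, it has partial function. Native-promoter constructs are the fairer test.
2. Some stunting may be unrelated. Basta injury, crowding and transplanting all produce small T1s. Compare with empty-vector plants selected alongside, and check PR1, which should be high if the stunting is autoimmune.
3. The plants may not be what you think. Sequence a transgene-specific PCR product from the seven, and genotype the background to exclude stray seed. If the endogenous allele still makes protein, it could also be cooperating with your mutant.

I'd start with PR1 and genotyping, and freeze tissue for expression at the same time. Then compare three or more single-locus T2 lines per construct at similar expression, without Basta, measuring rosettes against their transgene-free siblings.

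Keep seed from every T1, including the normal ones. If the smallest struggle to set seed, try 28 degrees, which often relieves receptor-driven stunting.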